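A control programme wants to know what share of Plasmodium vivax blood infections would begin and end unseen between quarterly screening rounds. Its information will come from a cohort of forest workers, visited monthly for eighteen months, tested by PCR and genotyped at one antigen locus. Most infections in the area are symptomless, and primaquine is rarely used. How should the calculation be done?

The answer depends on episode length, yet these records can't distinguish an unbroken episode from a series with the same identity. Whenever that is so, the inferred lengths partly reflect how the model likes to divide things, and every later calculation inherits that tendency.

Here the series would be relapses sharing an allele. Single-locus vivax models with constant relapse and detection rates are known to divide too readily, understating duration and time to relapse alike. A 120-day infection must overlap a quarterly round, whereas each of four 30-day fragments would probably be counted as missing one. The programme could dismiss screening on an exaggerated estimate of what slips between rounds.

Fit the infection histories, but take the resulting mean as a probable lower bound. Simulate the cohort with means up to several times larger, varying Weibull shape, detectability and relapse rate, and refit each dataset with the priors held fixed. Retain every setting that gives estimates resembling the real fit, even if its mean exceeds the upper credible limit. Calculate the share falling between rounds under each retained setting, and give the programme that range, explaining that infections may last much longer than the original fit suggests.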